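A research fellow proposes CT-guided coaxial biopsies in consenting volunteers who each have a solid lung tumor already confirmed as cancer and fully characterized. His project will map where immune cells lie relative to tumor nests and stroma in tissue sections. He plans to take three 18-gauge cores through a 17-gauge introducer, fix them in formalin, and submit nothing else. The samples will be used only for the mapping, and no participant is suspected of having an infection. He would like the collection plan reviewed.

Approve the plan as written, with cores as the only specimen.

The concern with sending cores alone arises when a biopsy must establish whether a mostly solid lung lesion is cancer. In that setting cores miss roughly one cancer in ten. Aspirating through the introducer afterward and making a cell block recovers about half of the misses, so it is worth doing even when the cores appear adequate.

These volunteers already have their diagnoses. A research core without tumor would be an unusable sample, but it would not cause anyone's cancer to go unrecognized. The project also depends on cells staying where they were in the tissue. Aspiration yields loose cells and small fragments, and a block made from them would not preserve the layout of nests and stroma that the fellow wants to map. It could not stand in for a failed core.

The collection can proceed in the ordinary way.

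1. Confirm research consent and complete the usual checks of bleeding risk and fitness for lung biopsy.

2. Review the imaging and choose a safe path to viable tumor, avoiding areas that look necrotic.

3. Place the 17-gauge introducer under CT guidance and confirm its position.

4. Take the three 18-gauge cores, stopping early if the participant becomes unstable.

5. Transfer each core gently into formalin without crushing it, and keep fixation times consistent between participants.

6. Withdraw the introducer, check for pneumothorax and bleeding, and observe the participant as usual.

7. Have a pathologist examine a routine section from each core for tumor and preserved structure before mapping. Record any core without tumor as unsuitable for the study, leaving the clinical diagnosis unchanged.

The proposed specimen is the one his measurement requires, and he should go ahead with three cores per participant.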